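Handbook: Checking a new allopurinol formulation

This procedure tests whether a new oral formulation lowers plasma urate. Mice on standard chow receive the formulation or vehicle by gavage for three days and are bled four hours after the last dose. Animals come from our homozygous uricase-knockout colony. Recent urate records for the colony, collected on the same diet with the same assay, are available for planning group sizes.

1. Check what elevates urate. Brief oral oxonic acid dosing can leave ICR mice near saline values at four hours, and added inosine yields only about 120 µM. A week of inhibitor alone can work in Kunming mice, with kidney injury. Laboratories disagree, so pilot such regimens yourself instead of extrapolating from injections.
2. Skip that pilot here, because knockouts have no uricase to escape inhibition.
3. Size groups from the colony records, since their conditions match yours.
4. Randomize, dose and compare with vehicle as usual, which isolates the formulation's effect.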